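It is easy to conclude too much when flies overexpressing an enzyme in their clock cells redistribute activity between day and night. Unrelated proteins can produce the same shift, possibly because extra protein taxes the cell. The parental controls make no driven protein, so they flatter the enzyme. We ask our users to remember the general point: omitting a protein tests its presence and its function together.

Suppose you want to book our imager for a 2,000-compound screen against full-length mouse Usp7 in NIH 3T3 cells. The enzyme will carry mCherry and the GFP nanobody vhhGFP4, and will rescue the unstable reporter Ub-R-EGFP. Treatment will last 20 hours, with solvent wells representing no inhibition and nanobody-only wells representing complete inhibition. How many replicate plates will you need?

That calculation rests on the gap between your controls, and the low one, like the parental flies, lacks the whole protein. An inhibitor leaves the protein in place, along with any effect of its bulk. With truncated USP7 in 293T cells, a dead enzyme on this nanobody stabilizes the reporter nearly as well as an active one. The suspected reason is shielding, so the resemblance to the flies lies in the controls. If your construct behaves similarly, plate statistics could look excellent while real inhibitors go undetected.

Neither more plates nor a truer blank would widen so narrow a window. Before booking, please introduce R35Q into the nanobody. In the 293T system, this loosens binding enough for rescue to require catalysis while still recruiting the enzyme. Bring us a pilot plate with original and R35Q tethers, each carrying active, dead or no enzyme, for comparison at matched mCherry. A usable tether should give bright active wells that fade with a validated inhibitor. We will calculate your replicates from its active-versus-dead gap.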